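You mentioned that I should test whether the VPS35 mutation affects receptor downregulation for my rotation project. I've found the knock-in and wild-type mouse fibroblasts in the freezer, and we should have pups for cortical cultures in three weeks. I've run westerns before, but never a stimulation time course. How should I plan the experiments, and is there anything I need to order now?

Start with EGF-induced EGFR degradation in the fibroblasts, so the method works before the pups arrive.

1. This week, thaw both lines, confirm genotypes and test for mycoplasma. Order EGF, cycloheximide, bafilomycin A1 and a total EGFR antibody validated in mouse. Check stocks of Neurobasal, B-27, papain and poly-D-lysine.
2. Next week, pilot with wild type, using one 35 mm dish per time point at 80% confluence. Serum-starve for four hours, adding 25 µg/ml cycloheximide for the last 30 minutes and throughout stimulation to block new synthesis.
3. Add 100 ng/ml EGF for 0, 15, 30, 60, 120 and 180 minutes. Include an extra 180-minute dish pretreated for an hour with 100 nM bafilomycin to confirm that loss is lysosomal.
4. Wash with ice-cold PBS, lyse in RIPA with protease inhibitors and load 20 µg. Normalize to total protein, then time zero.
5. Compare genotypes on the same gel in three independent experiments, matching passage numbers.

Start the longest stimulation first so everything finishes together, and label tubes beforehand.

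Cortical neurons have little EGFR, so consider surface GluA1 after NMDA treatment, and order that antibody and sulfo-NHS-SS-biotin now. Culture each pup separately and keep tissue for genotyping. Since retromer mainly recycles cargo, normal EGFR degradation would make a recycling assay your next step. Go ahead with the neurons either way, because sorting varies with receptor and cell type, and a normal curve speaks only for EGFR in fibroblasts.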